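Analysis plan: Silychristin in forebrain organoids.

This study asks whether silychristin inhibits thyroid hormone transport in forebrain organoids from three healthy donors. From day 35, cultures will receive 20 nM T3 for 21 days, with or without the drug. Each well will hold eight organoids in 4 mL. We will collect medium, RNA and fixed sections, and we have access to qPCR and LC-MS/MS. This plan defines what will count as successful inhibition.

The primary endpoint will be T3 depletion from the medium. Lower HR, KLF9 or DIO3 expression will not be required. Under chronic T3, both silychristin and deiodinase inhibition can raise these transcripts above T3 alone, so their direction establishes neither blockade nor mechanism.

1. Each batch will include vehicle, T3 alone, T3 with 100 µM silychristin, T3 with 30 µM iopanoic acid, and organoid-free T3 medium. Inhibitors will be added 24 hours before hormone and maintained throughout.

2. Medium will be sampled exactly 72 hours after the last complete change. We will quantify T3, 3,3′-T2 and 3′-T1 by LC-MS/MS.

3. Depletion will equal 1 − (T3 with organoids / T3 without organoids), and arms will be compared within each donor and batch. We expect T3-only cultures to remove most of the hormone, and effective inhibition to cut that by roughly half or more.

4. A run will be accepted only if the positive control, iopanoic acid, clearly reduces depletion. Pilot batches will set cutoffs for each line. We will assess size and apoptosis, because losing tissue would imitate inhibition.

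5. Mechanism will be assessed from the share T2 / (T2 + T1), since T2 is an intermediate and can mislead alone. Reduced depletion with an unchanged share will support transport inhibition. A share approaching one will point to deiodinase inhibition.

6. Summed metabolites will be compared with T3 lost, in molar units. Any shortfall will be reported, bearing in mind that recovery can be incomplete, particularly after short exposures.

7. Supporting endpoints will be qPCR, where increases are expected with either inhibitor, and the fraction of SOX2-positive nuclei. We expect T3 to lower this fraction and inhibitors to lessen the fall. Bulk SOX2 RNA can miss the change.

These expectations derive from one laboratory using supraphysiological T3 and high inhibitor doses, and off-target effects remain possible. We will re-establish the directions before moving to lower doses, T4, genetic MCT8 loss or barrier models.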